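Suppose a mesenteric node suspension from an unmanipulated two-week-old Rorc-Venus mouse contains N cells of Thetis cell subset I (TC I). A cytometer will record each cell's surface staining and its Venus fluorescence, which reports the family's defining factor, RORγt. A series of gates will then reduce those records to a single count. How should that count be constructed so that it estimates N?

A cell is counted only if it passes every gate. Write N = P + U, where P is the number of TC I with detectable Venus and U is the number without. Any sequence containing a Venus gate returns at most P = fN, where f is the positive fraction.

In this system U is about 40–50% of N, so the shortfall approaches half. Accepting RORγt-Cre fate-labelled cells as well still omits most of U. Nor can we divide by an assumed f, because f depends on expression, and P can move while N stays constant.

It follows that the gates should use features shared by P and U. One workable sequence takes live singlets, subtracts cells positive for TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88 or Ly6C and those high for Siglec-F, and retains MHC class II-high, NCAM1-positive events. Adding CD45 sensibly guards against NCAM1-bearing neural and stromal cells.

Take the resulting count as the estimate of N, then read Venus inside it to report P/N and U/N.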